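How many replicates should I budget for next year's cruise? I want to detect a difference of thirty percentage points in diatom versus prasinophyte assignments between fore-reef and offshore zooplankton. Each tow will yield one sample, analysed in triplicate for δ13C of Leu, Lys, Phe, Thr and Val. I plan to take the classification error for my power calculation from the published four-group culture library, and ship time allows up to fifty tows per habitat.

Your calculation would import an error rate from a model with different inputs. Such a figure holds only for the set of measurements on which it was estimated. Take one away and two classes may become nearly indistinguishable, while the others perform well enough to keep average accuracy respectable. As confusion between the two grows, the observable difference between populations shrinks towards zero.

The published model includes isoleucine and yours does not. You would therefore overestimate your power, and might spend the entire cruise obtaining an apparent absence of habitat differences. Triplicate injections will not help with overlap among the cultures themselves.

Settle the panel before the sample size. Diatoms and prasinophytes overlap badly without Ile, whereas all four groups separate without Lys. There is just one library behind this, and no error rate for the overlap, so I cannot give you a correction factor. Fit the cultures on your five amino acids and on all six, subtracting the appropriate panel mean from each sample, and extract the cross-validated rates at which each of the pair is mistaken for the other. Arrange to measure Ile, then simulate your tow numbers using the six-acid rates, allowing extra for variation in wild animals.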